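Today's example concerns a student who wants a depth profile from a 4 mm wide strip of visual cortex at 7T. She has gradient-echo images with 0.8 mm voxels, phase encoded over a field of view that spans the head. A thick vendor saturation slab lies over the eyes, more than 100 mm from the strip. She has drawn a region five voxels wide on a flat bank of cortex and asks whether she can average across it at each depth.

Begin by asking what locates the signal across the strip. Here phase encoding does, so she can go ahead and average. Tissue beside her region falls into its own voxels, and the field of view leaves nothing outside to fold in.

You will remember that thick saturation slabs cause trouble when two of them define a line and phase encoding is switched off. Everything surviving under their gradual edges is then summed into the profile, and the line can be several times wider than the gap. In that experiment, you would measure the width while reducing the gap from a positive value, overlapping the slabs only if needed and only while enough centre signal remained.

Her slab plays no part in setting the strip's width, and its edge is far from the target. She therefore has no gap to calibrate and no reason to program sharper bands. She should make the usual checks of motion and anatomical alignment, assign cortical depths, and average the five voxels at each depth. She can report a nominal width of 4 mm.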